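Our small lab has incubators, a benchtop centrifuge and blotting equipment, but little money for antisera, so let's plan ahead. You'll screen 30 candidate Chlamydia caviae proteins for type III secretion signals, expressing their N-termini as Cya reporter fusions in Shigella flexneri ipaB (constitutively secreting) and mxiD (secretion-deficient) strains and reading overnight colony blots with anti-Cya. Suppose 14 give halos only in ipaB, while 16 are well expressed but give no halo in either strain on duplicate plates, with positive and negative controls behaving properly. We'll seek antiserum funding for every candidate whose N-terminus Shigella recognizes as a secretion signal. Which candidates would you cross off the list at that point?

I need to decide whether a missing halo means that Shigella failed to recognize the N-terminus. The 14 positives are straightforward: lysis or nonspecific leakage should also have produced halos in mxiD, so they stay. For the other 16, good expression rules out failure to make the fusion, and duplicate plates with working controls make a general blotting failure unlikely.

To give a halo, though, a fusion has to be exported, leave the bacterial surface, remain intact and soluble, and spread far enough to be detected beyond the colony's footprint. An exported fusion that aggregates or sticks to the bacteria would stay over the colony, where I could not distinguish it from intracellular protein. One exported slowly could spread but remain below detection. Either would look well expressed and halo-negative in both strains, despite having a recognized signal.

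The shared Cya reporter makes the fusions somewhat alike, but each has a different N-terminus that can alter both export rate and stickiness. My positive control shows only that its own fusion makes a halo, and duplicates would reproduce any construct-specific failure. I cannot tell how many of the 16 are affected, and many may be true negatives. Still, our criterion includes every recognized signal, however modest.

I can look for missed export cheaply with our centrifuge and existing anti-Cya. Liquid culture removes the need to spread across a plate, and precipitating the supernatant concentrates a weak signal. A mild wash of the pellet, collected with the supernatant, should also recover loosely attached protein.

The risk of discarding real signals is too substantial for me to cross off any candidate at this point. I would grow the 16 in both strains and immunoblot pellets and concentrated supernatants, carrying along the existing positive control and the nonsecreted control to reveal lysis. Any showing ipaB-specific release would join the 14, and I would drop only those that again show expression without type III-dependent release.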